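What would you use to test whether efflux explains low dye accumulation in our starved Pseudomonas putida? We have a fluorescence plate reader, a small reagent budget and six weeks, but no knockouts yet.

I'd use an ethidium bromide accumulation and re-energisation assay in the plate reader. Starved cells have less energy for pumping, so reduced permeability or fewer nucleic acid binding sites could equally explain your low signal.

Wash starved and exponential-phase cells into carbon-free phosphate buffer with 1 mM magnesium, at an OD600 of about 0.4. Add 1 to 2 µg/ml ethidium bromide and read in black plates every minute or two for an hour at 30 °C, with excitation near 530 nm and emission near 600 nm. Run three independent cultures with these comparisons:

- Add CCCP, titrated from 25 to 100 µM, to collapse the proton gradient. A rise over the DMSO control supports active efflux.
- Preload cells with dye and CCCP, wash out the CCCP, then add 20 mM succinate or buffer, keeping external dye constant. A faster fall with succinate is your best evidence, and reading within minutes limits recovery from starvation.
- Permeabilise the outer membrane with about 1 mM EDTA in magnesium-free buffer. A large rise here, with little response to CCCP, favours an entry barrier.
- Include heat-killed cells to show maximum binding. If starved cells stay dimmer even then, lower nucleic acid content is contributing, so normalise each population to its own maximum.

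Include cell-free wells with each additive and unstained cells, since pyoverdine and CCCP can interfere optically, and check viability by plating. PAβN at around 20 µg/ml is a useful second inhibitor, but it also permeabilises membranes, so it can't settle the question alone. If your original dye is lipophilic, Nile red is a better reporter, and it's worth repeating the key comparisons with your own dye.

Allow two weeks for optimisation, two for replicates and two for follow-up. Request a ttgB mutant and its parent from another lab now, because inhibitors can support energy-dependent efflux but won't identify the pump.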